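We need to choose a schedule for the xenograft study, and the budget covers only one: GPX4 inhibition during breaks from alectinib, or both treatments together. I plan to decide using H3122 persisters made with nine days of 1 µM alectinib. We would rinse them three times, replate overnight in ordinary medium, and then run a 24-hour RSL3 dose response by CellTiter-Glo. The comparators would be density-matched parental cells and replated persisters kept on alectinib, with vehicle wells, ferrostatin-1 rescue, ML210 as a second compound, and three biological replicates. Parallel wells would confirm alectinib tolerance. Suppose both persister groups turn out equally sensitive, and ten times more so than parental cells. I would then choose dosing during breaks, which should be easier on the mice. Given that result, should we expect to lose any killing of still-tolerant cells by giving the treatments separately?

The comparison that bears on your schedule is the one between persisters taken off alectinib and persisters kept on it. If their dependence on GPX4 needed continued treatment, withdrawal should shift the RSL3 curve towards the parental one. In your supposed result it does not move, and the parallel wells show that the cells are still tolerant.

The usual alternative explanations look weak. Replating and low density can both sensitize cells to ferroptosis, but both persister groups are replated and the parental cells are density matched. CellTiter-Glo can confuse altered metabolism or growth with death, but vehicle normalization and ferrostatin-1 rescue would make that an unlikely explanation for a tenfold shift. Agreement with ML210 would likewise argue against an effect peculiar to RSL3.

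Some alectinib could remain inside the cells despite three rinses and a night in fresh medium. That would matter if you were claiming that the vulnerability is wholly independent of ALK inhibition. Yet choosing breaks relies on much the same claim, because you want killing to continue after alectinib has stopped acting. Nothing in this design shows that it has stopped. After nine days with a lipophilic inhibitor, ALK could stay suppressed throughout an assay that ends about forty hours after rinsing. You might then have compared two combination treatments, and their agreement would say nothing about a tumour whose ALK signalling resumes during a break.

You could therefore still lose killing, and I would hold the scheduling decision until you have tested cells with demonstrably active ALK. Follow the ratio of phosphorylated to total ALK for days to weeks after your washout, using parental and continuously treated cells as references. Measure ALK itself, since other receptors can restore ERK and AKT signalling. As soon as it recovers, run RSL3 with and without alectinib, moving your tolerance wells to that same day because persisters can revert. Equal killing in cells that are still tolerant at that point would justify dosing during breaks.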